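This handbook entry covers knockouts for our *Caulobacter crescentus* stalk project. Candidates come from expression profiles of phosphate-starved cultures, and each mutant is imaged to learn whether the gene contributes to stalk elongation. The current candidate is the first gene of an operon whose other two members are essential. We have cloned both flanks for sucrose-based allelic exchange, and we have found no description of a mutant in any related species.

1. Build both an in-frame deletion and a resistance cassette replacement from those flanks. Preserving the frame can still lower essential downstream expression, making the target seem indispensable.
2. Point the cassette along the operon, with its own promoter and no terminator, so transcription can continue. Spare the next gene's ribosome-binding site and start codon.
3. Counterselect the replacement with its antibiotic present to eliminate revertants, then verify loss of vector and target.
4. Compare downstream transcripts with wild type, because promoter rescue is unproven.
5. Prefer the deletion if it is recoverable and expression is normal. Otherwise, retain the cassette permanently, since survival may depend on it.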